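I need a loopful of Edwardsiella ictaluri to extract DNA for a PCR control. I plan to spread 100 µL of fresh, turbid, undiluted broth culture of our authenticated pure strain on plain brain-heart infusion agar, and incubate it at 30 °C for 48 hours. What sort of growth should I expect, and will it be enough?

This species' slow growth is the common worry, but two days at 30 °C allows for it.

Moving cells from liquid to a solid medium can expose them to inhibitors that they overcome only in numbers. With E. ictaluri on this agar, diluted samples can give patches instead of colonies, probably because of peroxide. Anyone counting it, or evaluating a selective medium, should use plates with bovine liver catalase at 100 U/mL.

That trouble probably comes from cells lying far apart, though, and your undiluted inoculum puts millions on the plate together. They will be crowded from the outset, and you have no need of single colonies. Expect a lawn or heavy, nearly confluent growth, with ample material for extraction. Use your plain plates and scrape off a loopful at 48 hours.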